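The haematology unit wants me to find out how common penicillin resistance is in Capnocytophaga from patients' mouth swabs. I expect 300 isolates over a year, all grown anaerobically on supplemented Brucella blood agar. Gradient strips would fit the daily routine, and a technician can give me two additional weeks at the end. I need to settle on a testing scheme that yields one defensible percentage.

Any scheme built on a quick test leaves a large pile of negatives that nobody looks at again. If the test tends to overlook cases, the count comes out short, and rechecking the positives cannot recover them. My pile would be the strip-susceptible isolates, and trusting it could leave the unit believing that resistance is rare.

Strips are known to read penicillin minimum inhibitory concentrations too low in this genus and in fastidious anaerobes, though the explanation is unsettled. I must regard their rate as a probable underestimate until the susceptible calls are checked.

So I will use strips daily, freeze everything, and spend the two weeks on agar dilution with the same breakpoint. I will retest the resistant isolates and a random hundred of the susceptible ones. If p is the fraction of all isolates that are strip-resistant and confirmed, and q is the fraction of retested susceptible isolates that prove resistant, my estimate is p + (1 − p)q. That is the figure I will give the unit.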